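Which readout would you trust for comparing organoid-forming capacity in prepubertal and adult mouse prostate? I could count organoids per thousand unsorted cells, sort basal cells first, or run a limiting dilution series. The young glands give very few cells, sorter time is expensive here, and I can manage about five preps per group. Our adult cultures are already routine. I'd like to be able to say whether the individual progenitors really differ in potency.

I would trust sorted basal cells plated at limiting dilution. Unsorted counts, even in a dilution series, confound progenitor abundance with performance, and cell composition changes with age.

Sort live, lineage-negative, EpCAM-positive, CD49f-high cells into one tube per prep and dilute by hand to keep bookings short. Try 10, 30, 100 and 300 cells per well with eight wells each, which needs about 3,500 cells. Pilot that range on adults, and check the young gate with KRT5 or p63 staining, since markers shift during development.

Pool young littermates as needed, treating each independent pool as one replicate. Process a young and an adult prep together, with identical digestion, DHT and 10 µM Y-27632. Score wells blind at day 10 against a preset threshold, such as 50 µm. Estimate frequencies with ELDA, then compare log frequencies across the five preps, expecting to resolve only fairly large differences.

This measures how many basal cells can form an organoid in your medium. A factor-rich adult recipe can suppress neonatal pituitary organoids and hide an age difference. Prostate may not behave that way, but before concluding that young cells are no better, omit factors singly at both ages and look for gains.

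To claim different potency per progenitor, also replate individual organoids from the lowest doses to test self-renewal, and stain others for KRT5 and KRT8 to assess lineage output in culture.

If sorting loses too many cells, use unsorted counts normalised to the basal fraction measured on an analyser. That is cheaper, but only suggestive, because luminal progenitors also form organoids.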